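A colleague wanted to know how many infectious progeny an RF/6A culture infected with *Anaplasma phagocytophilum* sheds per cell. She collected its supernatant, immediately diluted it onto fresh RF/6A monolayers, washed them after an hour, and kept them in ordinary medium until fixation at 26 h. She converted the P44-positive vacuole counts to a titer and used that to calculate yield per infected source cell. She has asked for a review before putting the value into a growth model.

These counts arise from a second infection, in which each infectious unit from the supernatant founds a separate vacuole on the titration plate. Those vacuoles begin shedding their own progeny at about 18 h. By 26 h, the plate has lost founders and acquired small secondary vacuoles, with a net undercount of around fourfold. Her yield inherits that error, and so would her model.

She should repeat the measurement with fresh supernatant, adding chloramphenicol at 105 µM to the titration wells 16 h after inoculation and keeping it present until fixation at 24–26 h. Exocytosis depends on bacterial translation, so this preserves one round of infection. The source culture must stay drug-free, because its release is what she wants to measure.

The titer is mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ milliliters inoculated. Yield is that titer × supernatant volume ÷ infected source cells, and covers only progeny still infectious at collection.

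Quadrupling the old value would be unsound, as the size of the loss is approximate and known for just one strain. She should confirm that treated vacuoles remain full and that counts halve across twofold dilutions.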